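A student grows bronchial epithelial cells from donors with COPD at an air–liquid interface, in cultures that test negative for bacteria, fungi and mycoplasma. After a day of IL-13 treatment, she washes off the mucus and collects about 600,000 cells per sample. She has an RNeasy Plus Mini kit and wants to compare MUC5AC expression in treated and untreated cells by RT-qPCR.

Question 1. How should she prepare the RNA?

Answer. Lyse the cells thoroughly in 350 µL of Buffer RLT Plus and homogenise them as usual, for example with a shredder column. Pass the lysate through the gDNA eliminator column, purify RNA from the flow-through, and include a control without reverse transcriptase in the qPCR.

Question 2. When would that routine fall short for airway cells?

Answer. It can fail with sputum, which carries bacteria. Tough bacteria probably survive the buffer, so their DNA escapes removal and inflates the apparent RNA concentration. Repeated DNase digestion then damages the RNA. For sputum, she would vortex the cells in lysis buffer for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin, and load the supernatant onto the eliminator column.

Question 3. Do her mucus-producing COPD cells need those beads?

Answer. They do not, because her cultures are free of bacteria. Neither mucus nor the donors' diagnosis creates a bacterial wall to break. The buffer releases the human DNA and the column captures it, so she can follow the standard protocol.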